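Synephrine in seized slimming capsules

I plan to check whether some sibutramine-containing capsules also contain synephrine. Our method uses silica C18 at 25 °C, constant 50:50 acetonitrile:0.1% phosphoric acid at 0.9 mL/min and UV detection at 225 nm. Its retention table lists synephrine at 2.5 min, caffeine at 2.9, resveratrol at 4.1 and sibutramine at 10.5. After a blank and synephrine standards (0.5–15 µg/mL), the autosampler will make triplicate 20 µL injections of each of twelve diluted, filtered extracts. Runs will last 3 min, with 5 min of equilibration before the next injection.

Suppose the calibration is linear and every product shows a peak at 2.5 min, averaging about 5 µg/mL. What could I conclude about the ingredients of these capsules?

Your short run relies on nothing remaining on the column when the next injection starts. That holds for synephrine standards, but your extracts contain sibutramine, which needs 10.5 minutes to elute. Because the mobile phase is constant, equilibration simply keeps it moving at the same speed. Three minutes of acquisition plus five of equilibration gives an eight-minute cycle, so sibutramine will emerge 2.5 minutes into the following run, exactly where you expect synephrine.

This would be the whole sibutramine peak from the previous injection, and it absorbs well at 225 nm, so it could easily account for an apparent 5 µg/mL. Autosampler overhead could shift it somewhat, but on your stated timing the overlap is direct. Ordinary needle residue would be far smaller. Your blank and calibration would look fine because they precede any sibutramine. The very first extract injection would escape, but its two repeats would not, and each later product's first injection would carry sibutramine from the preceding product.

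The method also relies on retention time being distinctive. Synephrine is very polar and barely retained in 50% acetonitrile, so other polar capsule ingredients could appear at the same position. Even a peak in that first injection would therefore be only suggestive.

You could not conclude that any of these products contains synephrine, or that the 5 µg/mL represents it. The likeliest source is delayed sibutramine, although real synephrine could lie underneath. Inspect the first extract injection, then inject sibutramine alone followed by a blank on the same eight-minute cycle, where I would expect the blank to show the peak. Rerun the extracts for about 15 minutes, or until everything has eluted, and confirm any surviving 2.5-minute peak by LC-MS or a separation that properly retains synephrine.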